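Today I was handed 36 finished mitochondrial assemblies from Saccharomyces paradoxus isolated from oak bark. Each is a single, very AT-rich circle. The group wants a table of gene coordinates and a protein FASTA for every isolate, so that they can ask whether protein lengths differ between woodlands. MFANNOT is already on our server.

Length is the result here, so the starts have to be right. My instinct is to select table 3, since that is the code these yeasts use. But MFANNOT would then accept AUA as an initiator, which is not established in yeast mitochondria, and the flanking DNA is full of it. I would get false N-terminal extensions, all in frame and invisible to an internal-stop check.

So I will find the genes with `-g 4`. Table 4 has the same stops and also reads UGA as tryptophan. Then I will join the exons at those coordinates and translate them myself with table 3. MFANNOT's own proteins must go, because they will have leucine for threonine at CUN and isoleucine for methionine at AUA. The exported records need to say table 3 as well.

Before comparing woodlands, I will confirm that every core gene begins with AUG and align the N-termini with curated homologs. Truncations, readthroughs and intron errors still need their own inspection.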